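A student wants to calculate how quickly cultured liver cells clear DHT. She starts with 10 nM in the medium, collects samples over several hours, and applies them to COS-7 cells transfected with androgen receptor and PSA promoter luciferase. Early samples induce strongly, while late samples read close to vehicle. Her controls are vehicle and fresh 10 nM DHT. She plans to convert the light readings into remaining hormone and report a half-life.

The half-life depends on how concentration becomes light. Simple binding gives occupancy c/(Kd + c), where c is concentration. If light tracked occupancy with a subnanomolar Kd, near-baseline readings would imply that virtually all hormone was gone.

However, bound receptor must then activate a promoter, which has its own midpoint K and steepness n. With maximum induction M, describe fold induction as

F = 1 + (M − 1) × c^n / (K^n + c^n).

PSA can be nearly silent with 1 nM remaining, so the occupancy conversion would exaggerate clearance. Rearranging gives (F − 1)/(M − F) = (c/K)^n, and therefore

c = K × [(F − 1)/(M − F)]^(1/n).

Steepness is not consistent between labs, so measure it yourself. Run vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM standards in matched medium, and fit M, K and n freely. Convert only readings on the rise, correcting for dilution. Reassay near-baseline samples with a separately calibrated tandem-element reporter, which can detect less hormone.

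If loss is first order and metabolites contribute little activity, ln(c) against time has slope −k, and the half-life is ln(2)/k.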